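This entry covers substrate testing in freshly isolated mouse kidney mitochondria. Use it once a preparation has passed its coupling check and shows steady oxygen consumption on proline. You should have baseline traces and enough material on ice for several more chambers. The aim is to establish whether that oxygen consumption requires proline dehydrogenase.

1. Supply 5 mM proline and 2 mM ADP without other substrates, which would confound the rate.
2. Titrate tetrahydro-2-furoic acid (THFA) to 2, 5 and 10 mM, because it inhibits in both kidney and liver. A graded decline supports enzyme dependence.
3. Never exclude the enzyme because S-5-oxo fails. At 10 mM, this newer inhibitor suppresses liver respiration but essentially spares kidney respiration.
4. Run liver alongside any S-5-oxo test. This verifies your stock and checks a tissue difference known from only one laboratory.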